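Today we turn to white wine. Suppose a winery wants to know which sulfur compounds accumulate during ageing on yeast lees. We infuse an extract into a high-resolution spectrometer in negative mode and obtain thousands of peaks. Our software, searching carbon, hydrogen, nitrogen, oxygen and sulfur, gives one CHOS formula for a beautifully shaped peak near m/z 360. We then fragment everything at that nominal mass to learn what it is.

The gap between a precursor and its fragment is the mass of whatever left, whether or not we told the software about its elements. That gives us an independent test of the formula.

Why do we need one? Peak width is mass divided by resolving power, so at 300,000 our peak spans 1.2 mDa. Besides isomers, it could hold an ion containing phosphorus, chlorine or fluorine and still look perfect. If we admit only losses that fit the CHOS formula, we can never learn that.

So keep every fragment and recalibrate using water and carbon dioxide losses. Subtract each measured fragment mass from the measured precursor mass. Look up the gaps, to within 0.2 mDa, among thousands of negative-ion reference losses, including ones with the omitted elements. Now make two piles, compatible and contradictory. If phosphorus losses keep landing in the second pile, more often than decoy losses match, reopen the assignment with phosphorus.

The supporting evidence is slim and comes from terrestrial organic matter. In wine, confirm your suspicion at higher resolving power before naming anything.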